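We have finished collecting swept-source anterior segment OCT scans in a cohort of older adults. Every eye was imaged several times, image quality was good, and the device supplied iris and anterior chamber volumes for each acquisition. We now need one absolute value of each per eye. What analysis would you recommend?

Averaging the repeats is customary, but it preserves a shared error: automatic segmentation regularly trims away the iris root and pupillary border. Expect iris volumes roughly 7-10% too small, with chambers just 1% too large.

Redraw those boundaries throughout each scan, above all taking the root to the ciliary body junction. Get them independently checked, then recalculate. Failing that, with software resembling the CASIA SS-1000's, raise each iris by 3-3.5 µL and call it approximate. Evidence for other systems is lacking, so establish their offset by hand-correcting a subset.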